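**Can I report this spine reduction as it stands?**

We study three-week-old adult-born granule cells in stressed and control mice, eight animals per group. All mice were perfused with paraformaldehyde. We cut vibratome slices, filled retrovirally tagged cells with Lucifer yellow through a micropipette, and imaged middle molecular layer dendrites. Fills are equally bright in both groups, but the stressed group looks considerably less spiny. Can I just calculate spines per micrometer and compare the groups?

The standard approach is to divide spine counts by dendritic length and compare groups, and its weakness is that preparation can change the counts. When immature granule cells are patched and filled in living acute slices and fixed afterward, density can come out at little more than half the perfused value, despite bright labeling. Retraction of new spines is a possible but unproven explanation. Comparing such cells with perfused controls can create a false deficit.

Your mice, however, were perfused with fixative before any cutting or filling. The spines were already fixed when the pipette arrived and could not retract. Both groups also went through the same procedure, so the ordinary analysis is right, with no correction factor.

1. Code the image stacks so that the person counting does not know the group.
2. Apply the same inclusion rules throughout. Keep completely filled dendrites of the same cell age and layer, at similar depths in the tissue.
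3. Confirm that acquisition settings match. You already have the same dye at comparable brightness, which matters because dim labeling hides thin spines.
4. Count spines through each stack using one definition, and measure each segment's length in three dimensions.
5. Divide total spines by total analyzed length for each cell. Average the cells within each mouse, giving eight values per group.
6. Plot those values and compare them with Welch's t-test, or analyze the cells with a mixed model that includes mouse as a random effect.
7. Report both means, their difference with its confidence interval, and the stressed-to-control ratio. State that dye was injected after perfusion fixation, so that readers know which published values are comparable.

If the analysis supports a reduction, report it as lower spine density in the stressed mice, using the densities you measured.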